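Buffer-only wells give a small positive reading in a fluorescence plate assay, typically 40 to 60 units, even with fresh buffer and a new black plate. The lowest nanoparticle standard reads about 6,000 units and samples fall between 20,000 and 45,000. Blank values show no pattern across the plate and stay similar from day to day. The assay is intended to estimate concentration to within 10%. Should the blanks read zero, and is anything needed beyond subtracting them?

No, the blanks should not read zero, and subtracting them is all the background correction you need. Detector background, a little excitation light leaking through the optics, and weak signals from the buffer and plastic always give a small positive reading. The units are arbitrary and depend on gain, so what matters is that the blank is low and steady, as yours is.

A blank of 50 is about 0.8% of your lowest standard and at most 0.25% of your samples. After subtraction, the remaining variation of about 10 units either way is under 0.2% of that standard, which is negligible against a 10% target.

For routine runs:

1. Include about three buffer wells and subtract their mean from both standards and samples. Check that the software has not already done so.
2. Run standards on each plate, covering the full sample range, with the same buffer, volume and gain.
3. Read samples in duplicate or triplicate, mixing the nanoparticles before dispensing, since pipetting will contribute far more error than the blank.

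Keep the raw blank value with each run, as a sudden rise at unchanged settings is a useful sign of contamination. At 40 to 60 units, you can carry on as you are.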